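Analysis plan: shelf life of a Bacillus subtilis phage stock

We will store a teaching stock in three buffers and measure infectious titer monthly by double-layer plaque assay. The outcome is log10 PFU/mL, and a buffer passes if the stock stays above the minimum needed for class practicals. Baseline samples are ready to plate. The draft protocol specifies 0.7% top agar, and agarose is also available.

We will start with 0.3% ordinary agar instead, because conventional 0.5–0.75% overlays can underestimate titer severalfold and could fail an adequate buffer. Agarose will not be substituted, since at the same low percentage it can halve plaque width and lower counts. These effects may vary by phage, so we will first plate one dilution series in 0.2%, 0.3% and 0.5% agar and compare log titers. We will retain 0.3% if further softening adds no clear gain, and otherwise use 0.2% if it sets reliably. The recipe will then stay fixed for every month.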